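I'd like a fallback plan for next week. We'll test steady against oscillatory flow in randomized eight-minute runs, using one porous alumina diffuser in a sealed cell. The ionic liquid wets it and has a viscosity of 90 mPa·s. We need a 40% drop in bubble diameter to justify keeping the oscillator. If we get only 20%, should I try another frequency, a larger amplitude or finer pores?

All three assume that the yardstick is sound, yet most of your controls will come from hardware that has just been treated. If the treatment persists, a small difference can mean that both groups received the benefit.

Under your conditions, oscillation takes roughly 25–45% off the diameter of subsequent steady bubbles, probably by drawing liquid into the pores. It does so for half an hour or possibly until drying. A true halving could easily appear as 20%, and you would discard a useful oscillator.

Try the same settings in a different order, preferably from the outset. Drain, clean and dry the cell and diffuser, refill, and complete all the steady recordings before admitting any oscillation, including tuning. Follow with an equally long oscillatory block at the same mean outlet flow, letting size settle before each block. Check that the drop clearly exceeds baseline drift, and judge your 40% against that first baseline alone.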